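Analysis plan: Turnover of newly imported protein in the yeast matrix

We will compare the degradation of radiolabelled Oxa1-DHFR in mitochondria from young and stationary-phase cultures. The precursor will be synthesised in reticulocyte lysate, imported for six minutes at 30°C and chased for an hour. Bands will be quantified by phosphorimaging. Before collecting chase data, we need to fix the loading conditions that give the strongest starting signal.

**Default preparation.** Untreated, undiluted lysate will be added last, with immediate mixing, to 50 µg of mitochondria prewarmed for ten minutes with 2 mM ATP and 2 mM NADH. We will omit ammonium sulfate precipitation and urea denaturation. Although these unfold DHFR, they can depress import directed by the strong Oxa1 presequence, probably by detaching lysate factors such as TOMM34.

**Confirmation.** Because evidence for this effect is narrow, equal portions of one translation will be imported untreated or denatured, using our six-minute pulse. Each will have a control lacking membrane potential to reveal protease-resistant external DHFR.

**Primary measure.** We will quantify the mature band remaining after proteinase K treatment (100 µg/ml, 30 minutes on ice), minus its control. Efficiency will be secondary, calculated as protected mature signal divided by input signal and multiplied by the precursor-to-mature methionine ratio.

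**Decision rule.** Denaturation will be adopted only if it consistently increases absolute protected signal, which includes preparation losses. We will then titrate lysate and mitochondria to a plateau and use identical loading conditions for both cultures.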